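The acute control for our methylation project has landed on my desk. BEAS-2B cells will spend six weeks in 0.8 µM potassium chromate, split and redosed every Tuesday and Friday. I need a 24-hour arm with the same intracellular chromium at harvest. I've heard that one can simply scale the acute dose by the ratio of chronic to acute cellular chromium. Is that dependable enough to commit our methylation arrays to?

Without some such adjustment I'd be treating equal medium concentrations as equal internal doses. That fails in A549 cells passaged twice weekly at 1 µM. Their chromium is down to about a third of the 24-hour value by week one and stays there through week five, despite redosing and reduced counts. If my cells do likewise, I could mistake an effect of internal dose for one of duration. Boosting the acute dose would widen the gap.

But I have another line at another concentration, so I can't borrow the factor of three, or even count on a drop. The scaling is also only as good as its premise that acute uptake is proportional to dose. I'll use it to decide where to look.

First, I'll run two weeks at 0.8 µM on the real schedule, harvesting weekly, beside a 24-hour exposure at 0.8 µM and untreated controls. Time since feeding might matter, so the chronic harvests will use the interval planned for the final one.

Second, I'll wash, count and size the cells, then digest them and measure chromium. The concentration is chromium amount / (cell number × mean cell volume). If weeks one and two disagree, I'll extend the pilot.

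Third, if the chronic level is lower, I'll calculate 0.8 µM × chronic level / acute level. A threefold gap, should I find one, would point to about 0.27 µM.

Fourth, I'll bracket the estimate under comparable culture conditions. For that example I'd use 0.08, 0.16, 0.27, 0.4 and 0.8 µM for 24 hours. If there is no drop, I'll shift the series upward to cover the measured target.

Finally, I'll plot cellular chromium against dose and interpolate to the chronic level. I'll save week-six pellets to confirm the match, and use the interpolated dose for the array control even if it is well below 0.8 µM.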